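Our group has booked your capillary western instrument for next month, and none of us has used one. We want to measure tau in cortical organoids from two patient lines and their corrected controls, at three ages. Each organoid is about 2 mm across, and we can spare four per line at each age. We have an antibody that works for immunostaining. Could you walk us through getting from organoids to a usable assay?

Start by testing your antibody on spare material before the booking, since success in staining does not guarantee recognition of denatured tau. Each organoid should provide ample protein, so lyse them individually and keep four replicates.

1. Harvest consistently. Remove any Matrigel with cold recovery solution, rinse in PBS, snap freeze and store at minus 80°C. If the ages are staggered, bank them to run together.
2. Homogenize each in about 100 µL of RIPA with protease and phosphatase inhibitors. Leave on ice for 30 minutes, save a little uncleared lysate, and spin the rest at 16,000 g for 15 minutes. Measure by BCA, aliquot and keep the pellets. RIPA should extract most tau, but a line with more insoluble tau could appear to have less. If lines differ, check on an ordinary western using uncleared lysate in SDS and equal volumes of supernatant and pellet, resuspended to the supernatant's volume.
3. Check the antibody on an ordinary western, with recombinant tau or brain lysate as a positive and undifferentiated iPSCs as a low-expressing control. Have a second total tau antibody, such as Tau-5 or HT7, ready, and confirm that your mutation misses the epitope.
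4. Order the 12 to 230 kDa separation module and matching secondary. Prepare samples with the supplied fluorescent master mix and DTT, heat at 95°C for 5 minutes, and load about 3 µL per well. Spin the plate to remove bubbles.
5. Use the first run to test pooled lysate at 0.05, 0.2 and 0.8 mg/mL against antibody at 1:10, 1:50 and 1:250, with no-primary and no-lysate controls. Choose near-saturating antibody and a lysate concentration that keeps both youngest and oldest samples linear.
6. Allow three or four runs for your 48 samples, at about three hours each with 24 sample capillaries. Keep each patient beside its corrected control, and include a common pool on every plate.
7. Normalize peak area to total protein, and measure beta-III tubulin too, since neuronal content varies between organoids.

Expect mainly fetal 0N3R tau, with an apparent size that may differ from your gel. Organoids from one differentiation only describe that batch, so confirm key differences in independent differentiations.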